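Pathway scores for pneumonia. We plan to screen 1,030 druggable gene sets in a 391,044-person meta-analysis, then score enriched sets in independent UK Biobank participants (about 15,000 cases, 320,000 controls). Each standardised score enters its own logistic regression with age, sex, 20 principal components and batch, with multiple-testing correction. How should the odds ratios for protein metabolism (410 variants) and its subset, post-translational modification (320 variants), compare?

The subset supplies 320 of the parent's 410 variants, or 78%. If the variants are roughly independent and carry comparable weights, the two scores will correlate at about the square root of that fraction, roughly 0.88. Separate regressions will therefore measure largely the same signal. If that signal is evenly spread, the subset's log odds ratio per standard deviation will be about nine-tenths of the parent's. For illustration, 1.04 for the parent would go with about 1.035 for the subset, while each 95% interval would extend roughly 0.017 either side.

Both scores might partly reflect general polygenic risk. That bears on a claim of pathway specificity, but it would affect these overlapping scores almost equally and so does not change the comparison. A large gap would require the other 90 variants to carry a disproportionate share of the signal or weight, and nothing here suggests that.

The two odds ratios should be very similar, probably both modestly above 1 with overlapping intervals, and they amount to essentially one finding.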